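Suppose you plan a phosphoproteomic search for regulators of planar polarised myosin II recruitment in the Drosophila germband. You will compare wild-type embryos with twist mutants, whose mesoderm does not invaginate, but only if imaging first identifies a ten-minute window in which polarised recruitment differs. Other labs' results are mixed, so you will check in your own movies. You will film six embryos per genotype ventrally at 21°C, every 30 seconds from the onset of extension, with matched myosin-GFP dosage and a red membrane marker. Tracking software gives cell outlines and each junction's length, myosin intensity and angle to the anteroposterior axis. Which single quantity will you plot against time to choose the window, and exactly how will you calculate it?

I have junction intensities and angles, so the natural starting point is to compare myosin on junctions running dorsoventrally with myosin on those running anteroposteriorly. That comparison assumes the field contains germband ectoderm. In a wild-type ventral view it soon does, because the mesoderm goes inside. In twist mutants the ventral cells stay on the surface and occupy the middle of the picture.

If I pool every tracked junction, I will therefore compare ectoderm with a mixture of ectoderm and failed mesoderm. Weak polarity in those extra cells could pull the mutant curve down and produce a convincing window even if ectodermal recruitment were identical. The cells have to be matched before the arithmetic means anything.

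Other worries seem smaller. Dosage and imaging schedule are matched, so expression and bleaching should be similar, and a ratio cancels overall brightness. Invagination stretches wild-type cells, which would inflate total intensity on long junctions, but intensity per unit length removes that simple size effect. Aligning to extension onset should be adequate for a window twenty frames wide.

Stretching changes angles as well as lengths, however. Could the ratio move while every junction keeps exactly the same myosin density? It could. A pull towards the ventral midline swings oblique junctions towards the dorsoventral axis, carrying bright ones into the numerator. Wild type might then score higher simply through better alignment, and I would spend the phosphoproteomics on a difference in geometry. How much this matters cannot be calculated from the design, and other labs' results are mixed.

I would instead plot the mean strength of each cell's polarity, whichever way it points. In matched ventrolateral ectoderm, I would regress each cell's background-corrected junction intensities on a constant, cos2θ and sin2θ, with θ measured from the anteroposterior axis. The square root of the sum of the two squared angular coefficients gives that cell's amplitude. Only then would I average within each embryo, treating the six embryos as replicates.

I would accept a ten-minute window only where these curves separate well beyond embryo variation. As a check, I would plot how far the enriched junctions deviate from the dorsoventral axis, to see whether alignment differs in our movies. I trust this measure, and would drop the screen if only alignment differed.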